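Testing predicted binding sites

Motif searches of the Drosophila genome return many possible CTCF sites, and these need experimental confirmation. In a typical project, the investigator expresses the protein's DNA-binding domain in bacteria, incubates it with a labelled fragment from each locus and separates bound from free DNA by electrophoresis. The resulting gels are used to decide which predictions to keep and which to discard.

The detail that matters is that only the DNA-binding domain is being expressed. These eleven zinc fingers recognise the motif, but on their own they can fail at sites bound by intact Drosophila CTCF. Discarding predictions on that basis risks losing real sites.

Screen with a GST fusion of the full-length protein instead. Fear of degradation is no reason to truncate it, because E. coli yields enough active material. Verify the integrity of the fusion, whose calculated mass is about 120 kDa, and begin with 0.2 µg and probes of 150–250 bp. Controls should comprise GST alone, a known site and unrelated DNA. A prediction is negative only if it remains unshifted through a full-length titration in which the known site responds. Any earlier negative obtained with the fingers remains unresolved until retested.

The evidence for this difference is qualitative, and it does not show that isolated domains generally fail. For vertebrate CTCF or other proteins, check by comparing both constructs at equal molarity. With either construct, occupancy in cells must be established separately.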